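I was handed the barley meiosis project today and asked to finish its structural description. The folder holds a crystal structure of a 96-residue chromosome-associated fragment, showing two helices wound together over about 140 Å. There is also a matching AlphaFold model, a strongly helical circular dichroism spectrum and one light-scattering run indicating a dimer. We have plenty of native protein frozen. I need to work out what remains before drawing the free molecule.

Crystals grow from whichever conformation packs well, and AlphaFold proposes a plausible packing. When several helical arrangements have nearly equal energy, both can land on one that is rare in solution. My other data count chains and helical residues, and two hairpins would look much the same on both counts. So I still have no evidence of shape.

I will repeat the mass measurement over a tenfold dilution range, including the crystallised construct if it differs, and then book size-exclusion-coupled small-angle X-ray scattering on the clean dimer.

I need two numbers. One is the longest distance in P(r), the pair-distance distribution. The other is the cross-sectional radius Rc, from the intensity I at scattering vector q: ln[qI] falls against q² with slope −Rc²/2. I must stay in the linear stretch with qRc under about 1.3.

If I get around 140 Å and 8–9 Å, the rod stands. Around 70 Å and 10–14 Å means building a folded-back four-helix model. Either way, I will test both full models against the whole profile before drawing anything. The exact register would still need crosslinks or mutants.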